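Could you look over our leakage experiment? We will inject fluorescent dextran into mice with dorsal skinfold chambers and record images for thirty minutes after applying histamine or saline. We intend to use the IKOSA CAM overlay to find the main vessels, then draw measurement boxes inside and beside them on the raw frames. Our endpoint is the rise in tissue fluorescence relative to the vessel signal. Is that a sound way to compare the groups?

Yes, your plan is sound. This tracer causes trouble in chamber images when its junctions are reported as a result, since it can find up to about ten times as many as a person. Your endpoint comes from raw pixel intensities, and the overlay only points you toward the main vessels, so extra junctions have no route into the calculation.

Keep illumination, exposure and gain constant, and avoid saturating the vessels. Use the overlay to find comparable vessels in each mouse. On the raw frames, place one box within each lumen and another in the neighboring tissue, clear of other visible vessels. Keep the boxes on the same structures throughout the recording, correcting for any movement.

Subtract the background recorded before injection, then divide tissue intensity by vessel intensity at each time point. Calculate the rise from the start of treatment, average the sites within each mouse, and compare histamine with saline using the mouse as the unit. Go ahead with the overlay as your guide, with no manual branch counting.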